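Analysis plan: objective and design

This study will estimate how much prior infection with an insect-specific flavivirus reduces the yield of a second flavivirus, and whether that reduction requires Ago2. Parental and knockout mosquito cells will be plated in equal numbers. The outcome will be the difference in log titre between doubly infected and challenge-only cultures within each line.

The primary estimate will come from the RNAi-competent parent. With acute Binjari virus infection, C6/36 and Ago2-knockout Aag2 cells lose over half their viability, a likely source of inflated exclusion that neither equal plating nor challenge-only cultures address. We will therefore check our own system by microscopy and MTT at challenge and harvest, comparing triplicate first-virus-only and uninfected wells. The genotype contrast will require comparably healthy lines throughout, doubly infected wells included, and similar intracellular first-virus loads. Failing either condition, we will report the parental estimate and classify the Ago2 requirement as undetermined.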